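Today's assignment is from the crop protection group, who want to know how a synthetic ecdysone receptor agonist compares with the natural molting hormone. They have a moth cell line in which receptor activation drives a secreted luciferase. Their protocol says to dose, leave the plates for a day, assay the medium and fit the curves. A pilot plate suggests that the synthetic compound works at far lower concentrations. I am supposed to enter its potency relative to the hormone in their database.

I should measure both full curves at an early and a late time before entering anything. Reporter piles up in the medium, and whichever ligand is slower may keep lowering its EC50 after the other has stalled. A one-day quotient could therefore reflect our schedule heavily, even with perfect replicates.

I'll try 8 and 24 hours on sister plates, moving the first reading later if it lacks either plateau. The doses must cover a possible hundredfold slide. Relative potency at each reading is EC50(hormone) / EC50(synthetic). Dividing each ligand's early EC50 by its late one gives its shift, and I'll compare the two log shifts with a paired test across separate experiments. If they disagree, I'll add readings to look for a stable ratio.

I also want an onset check upstream of secretion. I'll follow an early ecdysone-response transcript, normalized to a reference gene, for several hours at each ligand's 24-hour EC80. A lag alone won't identify a mechanism.

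The database gets time-labeled entries unless the shifts agree, in which case one entry covers the tested interval.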